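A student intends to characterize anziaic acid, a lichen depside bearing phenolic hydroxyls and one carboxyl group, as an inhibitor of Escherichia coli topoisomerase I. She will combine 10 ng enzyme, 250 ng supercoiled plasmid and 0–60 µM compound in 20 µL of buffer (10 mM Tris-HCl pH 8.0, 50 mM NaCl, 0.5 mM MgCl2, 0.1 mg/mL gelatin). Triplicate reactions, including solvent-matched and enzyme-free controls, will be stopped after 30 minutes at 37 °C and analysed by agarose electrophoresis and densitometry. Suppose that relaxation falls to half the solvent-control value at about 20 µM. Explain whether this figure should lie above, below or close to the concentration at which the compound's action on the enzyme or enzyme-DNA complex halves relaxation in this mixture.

The measured midpoint would lie below the true value if the compound also suppressed relaxation indirectly, and above it if much of the compound were unavailable.

Magnesium depletion is one indirect route, because the enzyme requires Mg²⁺ and a carboxylate beside a phenolic hydroxyl can bind it. However, the mixture contains 500 µM magnesium. Even complete one-to-one binding by 20 µM compound would remove only 4%, or 8% with two ions per molecule, and actual binding is likely to be much weaker. The plasmid supplies roughly 40 µM phosphate and takes up only a small amount, equally in the controls. Such losses could not plausibly halve activity. Acidification is similarly negligible, since 20 µM acid faces several millimolar Tris base.

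Sequestration would act in the opposite direction. The enzyme, at roughly 5 nM, cannot appreciably deplete the compound. Gelatin amounts to roughly 1–2 µM and lacks albumin's hydrophobic binding pockets, so it is unlikely to hold the several molecules per chain needed for a substantial shift. Extensive binding to bare DNA is also unlikely for this anionic compound, and the enzyme-free lanes check for direct effects on plasmid migration or staining.

The figure of about 20 µM should therefore lie close to the concentration at which action on the enzyme or enzyme-DNA complex halves relaxation in this mixture. It can be reported as the IC50 under these conditions, within the precision of gel densitometry, although it is not a binding constant.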